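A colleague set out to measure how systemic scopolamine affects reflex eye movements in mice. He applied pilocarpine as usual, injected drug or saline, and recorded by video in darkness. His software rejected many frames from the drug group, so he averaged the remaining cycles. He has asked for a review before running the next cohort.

Add brimonidine 0.2%/timolol 0.5% to the pilocarpine, and rerun every condition with both, including saline and baseline. The rejected frames probably show oversized pupils, since scopolamine occupies the sphincter receptors on which pilocarpine depends. Averaging the surviving cycles may bias the answer, and another muscarinic drop would meet the same obstacle. Brimonidine takes a separate route by reducing the noradrenaline that drives dilation.

The existing controls cannot serve for the new cohort, however clean they look, because they would differ in both drops and injection.

A reasonable but unproven schedule is 1–2 μL of the mixture at injection and an equal volume of 1–2% pilocarpine after five minutes, with any overflow wicked away. Recording can begin about 15 minutes later. Since the benefit has not been quantified, he should confirm in the dark that treated pupils stay trackable, using as little as works.

He should also account for pupil diameter in calibration and look for sedation by comparing saline mice on the old and new drops.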